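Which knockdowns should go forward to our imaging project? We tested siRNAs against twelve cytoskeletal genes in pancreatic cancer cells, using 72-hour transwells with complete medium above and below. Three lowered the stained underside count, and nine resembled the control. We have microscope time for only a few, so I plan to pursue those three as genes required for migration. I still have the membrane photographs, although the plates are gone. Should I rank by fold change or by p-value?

Hold off on either ranking. Your photographs measure retention on the underside. In long runs with serum on top, cells can cross and then fall into the well, and cytoskeletal knockdowns can encourage this. Your three hits might simply grip poorly, while the other nine could hide increased crossing.

Repeat all twelve with controls and keep the plates. Count the undersides, collect and pellet the lower medium to count viable cells, then fix the floors with 70% ethanol, wash gently twice with PBS, and count about eight random fields each.

Scale each surface to a total: mean cells per field × surface area ÷ field area. Call the underside total U and the floor plus floating total D. Build your shortlist on U + D relative to control, showing both components. A lower U with a steady sum suggests weaker anchoring, whereas a lower sum makes a better candidate for reduced crossing.

Before booking the microscope, check that death or altered division does not explain the difference, and test motility by wound closure.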